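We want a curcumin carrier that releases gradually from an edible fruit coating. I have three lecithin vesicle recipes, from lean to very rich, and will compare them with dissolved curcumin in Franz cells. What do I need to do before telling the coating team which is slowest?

Usually a membrane is accepted when solution crosses fast and vesicles release slowly, but the membrane can exaggerate that contrast. This happens with quercetin: one lipid-rich formulation runs about three times slower through nylon than PTFE, while solution rates nearly match. Curcumin cannot be assumed exempt.

Replicate every recipe, particularly the richest, plus solution on two fully wetted materials with matching pores. Measure rate, lag and retained curcumin. Keep your membrane if both agree and retain little. If they disagree beyond scatter, choose the one with low retention, shorter lags and no lipid passage. Failing that, test another material.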